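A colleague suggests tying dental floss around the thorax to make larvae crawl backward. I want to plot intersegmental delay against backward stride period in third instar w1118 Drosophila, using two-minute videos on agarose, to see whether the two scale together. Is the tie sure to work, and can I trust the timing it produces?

Yes, the tie induces runs of backward waves in third instars. And yes, their A1–A7 phases show no detectable difference from backward calcium waves in the isolated nervous system. The reported bout length is 3–10 waves, whereas untied larvae rarely get beyond two and spend over 99% of their time doing other things. What I cannot promise is how many of your larvae will respond, or that induced crawling is identical to spontaneous crawling.

1. Fasten one floss filament around the thorax and leave it in place. An indentation without a cut is a reasonable first guess at tightness.
2. Test this on about ten w1118 larvae, with 2 min of video before tying, during it and after removal. You want bouts of three waves or more and a return to normal crawling. Record the fraction that respond.
3. If the test fails, try other tensions and positions on unused larvae. Move to repeated head touch if those fail too.
4. For data collection, set each tied larva in a dish coated with 0.8% agarose, invert it and allow 30 s. Film the denticle bands for your two minutes at 30 frames per second.
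5. Follow bands A1–A8 manually, taking adjacent distances as the lengths of A1–A7. Thoracic timing is not captured.
6. For each bout, obtain phases from multitaper coherence with A7 at the dominant frequency. Multiply the phase difference between neighbours, in cycles, by that bout's period to get the delay.

Expect about a tenth of a 2 s cycle, or roughly 0.2 s per segment. Isolated preparations take about 6 s per cycle, so compare with them by phase.

Since your calculated delay already contains the period, assess proportional scaling by asking whether phase stays constant as period varies. Run the pilot now and, if it passes, build your plot from tied larvae under the heading of induced backward crawling.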